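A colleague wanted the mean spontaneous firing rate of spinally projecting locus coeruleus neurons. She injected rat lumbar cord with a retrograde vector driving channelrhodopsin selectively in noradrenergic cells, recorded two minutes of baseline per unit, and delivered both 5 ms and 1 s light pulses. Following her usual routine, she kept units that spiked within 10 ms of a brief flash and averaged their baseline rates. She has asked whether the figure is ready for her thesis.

**Review:** Reselect the units before averaging. The 10 ms cutoff favours strong expression and may omit a third to a half of light-excited cells. Slow responses are probably direct too, since activating noradrenergic neurons appears to suppress their untransduced neighbours.

Compare each 1 s pulse with the preceding second. Include every unit whose spike count rises consistently (paired permutation test, for example p < 0.01) with an unchanged waveform, regardless of latency, and recompute the mean. Supporting evidence is limited and other laboratories' findings are mixed, so check several added units by collision testing from the cord.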